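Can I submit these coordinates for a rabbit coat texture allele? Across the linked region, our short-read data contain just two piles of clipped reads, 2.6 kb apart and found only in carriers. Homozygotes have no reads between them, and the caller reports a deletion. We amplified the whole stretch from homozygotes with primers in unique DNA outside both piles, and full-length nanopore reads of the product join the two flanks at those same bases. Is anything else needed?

Yes, you can submit them as they stand. Clipped piles become misleading when an animal has extra sequence unrepresented in the reference, whose reads get assigned to a lookalike repeat somewhere intact. You exclude that by reading through each site from unique flanking DNA, and your amplicon has already done so for both.

Record a 2.6 kb deletion with the caller's coordinates, name the reference assembly, and attach the junction reads as support. Describe it as linked to coat texture, because locating it does not show that it causes the trait.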